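# Choosing splicing enhancer lists for comparisons across species

A species' own predicted list of exonic splicing enhancers can conflict with its exon boundaries. The zebrafish RESCUE-ESE hexamers favour amino acids that are avoided near zebrafish boundaries, although those boundary trends closely match mammalian ones. About nine-tenths of these hexamers are absent from the human list and are roughly 40% C and 20% A, whereas the shared ones are about half A and poor in C. Exons contain about a quarter of each. The human and mouse lists agree with their own species' trends, correlating at around −0.5, and remain reasonable choices.

The cause is not established. The C-rich motifs may be artefacts of an early genome assembly, or real enhancers, perhaps specific to weak splice sites. Scanning with them might understate or reverse boundary enrichment, but discarding them could hide a true species difference.

To measure boundary trends, trim internal exons to whole codons and halve them so that no codon counts twice. Split leucine, arginine and serine into twofold and fourfold codon blocks, giving 23 amino acid groups. At each exon end, calculate Spearman's correlation between each group's proportional usage and distance over codons 2 to 34. Negative values mean preference near the boundary.

Next, score each group's representation in the list. One way is to count its codons in all frames of the hexamers and calculate (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies. Also count A and C separately in shared and species-specific motifs to locate any unusual subset.

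Before scanning, rank-correlate scores with trends.

- If the correlation is clearly negative, keep the list.
- If it is positive or near zero, scan with both that list and a common set.
- If trends are absent, the check is uninformative.
- If you cannot run it, scan with both.

For vertebrates, the first common sets to try are the human list or the shared motifs. You could also re-derive the list on a current assembly. How these alternatives perform in zebrafish is not established, nor is whether the mismatch extends to other fish or other prediction methods. Do not assume mammalian motifs transfer where trends differ, as at nematode 5′ exon ends, or are nearly absent, as in intron-poor yeasts.

Other constraints probably also shape boundary trends, so the check neither proves nor disproves enhancer function. A set chosen for agreement will show boundary enrichment partly by construction. Calculate density as matches per hexamer window, and compare exon flanks with cores. If a species difference changes with the list, report both results and treat it as unresolved.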